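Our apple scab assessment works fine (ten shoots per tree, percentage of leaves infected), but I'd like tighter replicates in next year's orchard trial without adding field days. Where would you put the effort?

I'd put the effort into more independently treated plots, with fewer shoots per tree. By ten shoots, much of the remaining noise is usually between trees, and extra shoots cannot reduce that. Five or six shoots on each of six replicates will generally beat ten on each of four, for slightly less leaf counting. Extra trees within a sprayed plot help too, but they remain subsamples.

Check this against this year's data first by fitting a mixed model with treatment, block, plot and tree (omit tree for single-tree plots). The best number of shoots per tree is roughly the square root of the shoot-to-tree variance ratio multiplied by the square root of the tree-to-shoot time ratio. For example, if shoot variance is four times tree variance, and each extra tree costs as much time as scoring six shoots, you want about five. Include spraying and labelling in that cost.

Next, improve the blocking, which is mostly desk work. Group trees of the same cultivar by vigour, shelter and previous scab, allowing for this year's treatments, then randomise within blocks. Keep guard trees between plots where possible, since spray drift and spores from untreated controls both add scatter.

On assessment days, have one person finish a whole block, so that observer and date differences come out with the block effect. Take the same shoot type at a consistent height from both sides of the row, choosing shoots before looking at their symptoms. Extension shoots keep producing susceptible leaves after spur growth has stopped, so a varying mixture is noisy. Record infected and total leaves separately, which lets you use a binomial or beta-binomial model.

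If you have no spare trees, or shoot variation turns out to dominate heavily, keep your ten shoots and rely on blocking and consistent selection. Either way, keep your definition of an infected leaf, since it works and keeps the years comparable.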